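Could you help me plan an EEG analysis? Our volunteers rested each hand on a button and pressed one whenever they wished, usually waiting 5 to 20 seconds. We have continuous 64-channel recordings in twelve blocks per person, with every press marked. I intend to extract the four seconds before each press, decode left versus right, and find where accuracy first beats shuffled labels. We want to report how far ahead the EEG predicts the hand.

Base your claim on windows chosen without reference to the press. Slow activity remembers its state, so epochs that differ at the press also differ earlier, even if that activity cannot forecast the hand. Shuffling labels misses this because the selected epochs really do differ.

Cut past-only windows at regular times throughout every wait. Label each with the next hand, and also with left, right or nothing within horizons such as 0.5, 1, 2 and 4 seconds. On held-out blocks with natural class frequencies, measure how much EEG reduces log loss relative to a model without it, scoring hand and timing separately. Claim only horizons that succeed, and never regroup windows by time until the press.

Your aligned curve needs a null with matching dynamics. Cluster the EEG into states, estimate their transition matrix, and simulate it. Trigger presses from hand-associated states through an independent random gate matched to your press rate. If your decoder produces the same ramp there, its onset is no evidence of an early decision.

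These steps come from simple models and are unvalidated on recordings, so try them first on simulations with known answers.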